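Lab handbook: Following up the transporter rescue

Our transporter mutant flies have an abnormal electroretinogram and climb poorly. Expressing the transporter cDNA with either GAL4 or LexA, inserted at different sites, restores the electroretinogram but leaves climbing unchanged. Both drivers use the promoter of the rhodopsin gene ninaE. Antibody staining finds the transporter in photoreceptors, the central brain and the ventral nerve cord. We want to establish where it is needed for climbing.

When drivers carry an enhancer from the gene being rescued, that fragment can itself cause one defect and conceal its rescue, whichever activator is attached. Such cases call for testing each driver alone and switching to an unrelated enhancer. These drivers already come from an unrelated locus and add no copy of the transporter's regulatory DNA. Take the ordinary reading, that climbing probably needs the transporter outside photoreceptors, and map it as usual.

1. Rescue with a pan-neuronal driver, because the staining shows expression in regions that the present drivers miss. Try a glial driver if that fails.
2. Include the routine driver-only and effector-only controls in a matched background, since insertions and leaky expression can shift climbing scores.
3. Narrow any successful rescue with sparser brain and nerve cord drivers to find a small set of cells that suffices.
4. Knock down the transporter in that set, because rescue alone does not show that it is required there.
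5. Confirm that those cells stain for the transporter, since ectopic expression can also rescue.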